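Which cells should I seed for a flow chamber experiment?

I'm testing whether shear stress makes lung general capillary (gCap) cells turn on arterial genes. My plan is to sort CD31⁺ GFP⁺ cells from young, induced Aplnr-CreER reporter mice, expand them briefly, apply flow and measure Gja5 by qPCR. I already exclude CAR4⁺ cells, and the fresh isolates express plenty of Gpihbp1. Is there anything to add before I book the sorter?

Yes, deplete arterial and venous cells before seeding. Otherwise, cells that were arterial all along could expand or respond to flow and look like converted gCap cells.

Expect arteries and veins to account for roughly 4% of this line's labeled lung cells. Microscopy can miss small branches, and purity after sorting hasn't been established. Your checks don't address this: CAR4 removes aerocytes, which are rarely labeled anyway, and Gpihbp1 extends into labeled venules.

Within live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells, try collecting the CD157⁻ Kit-high fraction, guided by fluorescence-minus-one controls. You will have to validate these antibodies yourself. Compare freshly sorted kept, rejected and parent cells, looking for preserved Aplnr and reduced Gja5, Slc6a2 and Amigo2. That reduction is the key test, because you didn't select on those genes. Keep trimming the gate until it brings no further drop or leaves too few cells to plate.

If you can, count leftover arterial cells with a single-cell pilot. If separation fails, call the cultures gCap-enriched and don't claim conversion from bulk Gja5 alone.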